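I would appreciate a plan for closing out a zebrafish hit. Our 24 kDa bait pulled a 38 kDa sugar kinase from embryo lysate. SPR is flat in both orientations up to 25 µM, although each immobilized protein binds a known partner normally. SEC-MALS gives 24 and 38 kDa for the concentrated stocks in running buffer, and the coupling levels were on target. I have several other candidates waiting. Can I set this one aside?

A positive pull-down with negative SPR commonly arises because beads collect whole complexes and some background, while SPR asks whether two purified proteins bind directly. It can also arise when a candidate forms a noncovalent homo-oligomer. Free subunits in lysate may then expose a site that is buried in the assembled stock, whichever partner is on the chip. Such a candidate deserves dissociation with a brief acid pulse and another bait injection.

Your kinase, however, has a 38 kDa chain and a solution mass of 38 kDa even when concentrated. It is already a monomer, as is the bait. There is no partner subunit to remove, and acid would only risk damaging it. Finish with the ordinary checks.

1. Confirm that binding would have been visible. For one site, Rmax = immobilized response × analyte mass / immobilized protein mass. With kinase on the chip, that is about 0.63 times its immobilized response, which should be well above your noise.

2. Inspect the raw sample and reference traces along with the buffer blanks. Heavy sticking to the reference surface can cancel a real response on subtraction.

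3. Check that the known partners were run on the same surfaces in the same buffer. Their binding shows that active protein survived coupling. Having both orientations also makes it less likely that a tether blocked the site.

4. Make sure that the running buffer was not missing a metal ion or cofactor that you supplied in the pull-down. If it was, repeat the series with it included.

5. If these checks pass, record that no direct binding was detected up to 25 µM under these conditions, and drop the kinase from your list of direct partners.

That wording leaves room for a bridging protein, a modification missing from the recombinant material, or very weak affinity. None of these needs to delay your next candidate.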